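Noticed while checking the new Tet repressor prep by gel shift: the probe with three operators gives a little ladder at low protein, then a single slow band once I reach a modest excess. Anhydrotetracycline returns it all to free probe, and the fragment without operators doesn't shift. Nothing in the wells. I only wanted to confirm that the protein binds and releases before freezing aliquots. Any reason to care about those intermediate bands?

No, that's what a good prep should do. The intermediate bands are almost certainly probe with one or two operators occupied by TetR dimers, and the slow band has all three filled. The unshifted control fragment shows specificity, release by anhydrotetracycline shows that the protein responds to inducer, and the clear wells argue against aggregation.

Go ahead and freeze it:

1. Make single-use aliquots in your storage buffer with about 10% glycerol.
2. Snap-freeze them and store at -80 °C.
3. Record the protein and probe concentrations that just gave a complete shift, noting whether you counted monomers or dimers, so you have a benchmark for thawed aliquots and future preps.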